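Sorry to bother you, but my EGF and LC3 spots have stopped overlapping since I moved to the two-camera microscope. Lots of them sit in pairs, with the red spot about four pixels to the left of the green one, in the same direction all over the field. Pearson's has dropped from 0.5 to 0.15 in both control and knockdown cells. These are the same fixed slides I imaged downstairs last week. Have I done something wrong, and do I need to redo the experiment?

You have done nothing wrong, and you should not need to redo the experiment. A shift of the same size and direction across the field almost certainly means the two cameras are slightly out of register. Real biological separation would point in random directions, and these slides overlapped last week. Four pixels is about the width of a small vesicle in many setups, so it easily explains the fall in Pearson's in both groups.

To confirm it, image multicolour beads, such as 100 or 200 nm TetraSpeck, with the same objective, dichroic, binning and camera settings. Each bead should appear in the same place in both channels, so any gap is the instrument's. Take a z-stack to catch a focus offset too, and check the corners as well as the centre. If there are no beads to hand, one primary antibody detected with both red and green secondaries does the same job. Do this before anyone adjusts the cameras, because you need the current offset to rescue your existing images.

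Then correct copies of your files. In Fiji, split the channels and use Image, Transform, Translate to move the red channel right by the measured amount, which should be about +4 in x. Crop the empty edge from both channels and rerun the analysis. Apply the same correction to every image from that session, and take it from the beads, since sliding your own images until they overlap best would bias the result. If the offset varies towards the corners, use an affine registration calculated from the beads instead.

Pearson's should recover to around its old value, though different optics and pixel sizes mean you should not pool numbers from the two microscopes. If it stays low, reimage the slides sequentially on one camera, or downstairs, keeping them cold and dark meanwhile. Do tell the facility staff so they can realign the cameras, and take a quick bead image at the start of each session.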